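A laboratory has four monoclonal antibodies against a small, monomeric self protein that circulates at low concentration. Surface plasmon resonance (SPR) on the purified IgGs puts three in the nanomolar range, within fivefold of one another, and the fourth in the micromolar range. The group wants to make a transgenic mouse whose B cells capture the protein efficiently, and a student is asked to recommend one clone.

**What could go wrong in simply recommending the lowest KD?** It could select a poorer receptor. Soluble affinity can misrank membrane binding, even with monomeric antigen. Evidence is limited, so test directly.

**What should the student measure?** Express each clone on B cells and gate on equal surface immunoglobulin. Titrate antigen, wash identically, and divide background-subtracted signal by its saturation value to obtain occupancy. Then time the loss of labeled antigen in excess unlabeled competitor.

**Which clone wins?** Choose the highest occupancy near the circulating concentration, supported by slow dissociation, even if SPR disagrees.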